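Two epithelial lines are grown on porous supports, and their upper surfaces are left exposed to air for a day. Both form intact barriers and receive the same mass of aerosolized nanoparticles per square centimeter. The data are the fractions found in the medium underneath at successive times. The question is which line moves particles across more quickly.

Each particle first crosses the culture's surface liquid and then its cells, so arrival time reflects both stages. Liquid spread over a support has depth (µm) = 10 × volume (µL) / area (cm²). Including nebulized liquid, starting concentration (µg/mL) = 10 × dose (ng/cm²) / total depth (µm). Tripling depth therefore lengthens the path and cuts concentration to a third, which could mimic slower cells early on. Hence, measure depth on unrinsed spares before exposure, and assay surface liquid separately afterwards. Because causation remains unproven, vary depth and see whether the lag follows.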